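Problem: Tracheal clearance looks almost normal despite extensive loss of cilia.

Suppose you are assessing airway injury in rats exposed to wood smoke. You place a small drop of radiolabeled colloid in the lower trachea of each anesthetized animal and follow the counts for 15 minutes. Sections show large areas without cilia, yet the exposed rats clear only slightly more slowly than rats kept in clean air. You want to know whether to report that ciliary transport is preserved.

Tracer loss from a living airway records everything that moves the tracer, which can include breathing as well as cilia. In mice, breathing can make complete ciliary failure look mild. That finding is not uniform across laboratories, so treat it as a reason to test your rat preparation.

Check: Measure healthy rats and rats known to lack working tracheal cilia, some anesthetized and some freshly euthanized. For the latter, keep the body at 37°C, deposit tracer straight after death, and start recording within about 30 seconds. Plot 100 × (1 − remaining counts/initial counts) and fit the first five minutes.

Interpretation: If defective rats hardly clear while alive, keep the live assay. If they clear after death, look for droplet spreading or residual beating. If healthy rats slow sharply after death, correct any cooling, delay or cannula injury, and drop postmortem imaging if they stay slow.

Remedy: If death stops clearance only in the defective rats, avoid subtracting their live rate, as that can remove real ciliary transport. Repeat the smoke comparison in freshly euthanized animals and base the report on those slopes.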